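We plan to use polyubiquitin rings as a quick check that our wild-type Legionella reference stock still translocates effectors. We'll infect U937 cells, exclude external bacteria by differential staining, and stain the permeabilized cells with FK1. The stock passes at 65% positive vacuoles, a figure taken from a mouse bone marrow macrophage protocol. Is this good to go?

Best answer: Bacteria stuck outside the cells won't drag down your score, since you exclude them. However, you're borrowing a visual pass mark from a different backdrop. A signal that is conspicuous against darkness may go uncounted where everything nearby is stained.

Bone marrow macrophages have dim cytosol with FK1. If yours is bright with polyubiquitin, you could miss rings and discard a sound stock. Labs disagree on whether U937 cells have this problem. They usually give 55% to over 70% intact, so even a normal result could miss your cutoff.

Drop the borrowed number and first test intact U937 with a trusted wild type and a dotA mutant, at the same unsaturated exposure. If those are easy to distinguish, judge your stock against them. Only if cytosol obscures the trusted wild type do you need to break the cells gently, pellet the nuclei, and spin the supernatant onto coated coverslips for staining. Treat all three infections alike, and score at least 100 vacuoles per replicate against a dotA threshold.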